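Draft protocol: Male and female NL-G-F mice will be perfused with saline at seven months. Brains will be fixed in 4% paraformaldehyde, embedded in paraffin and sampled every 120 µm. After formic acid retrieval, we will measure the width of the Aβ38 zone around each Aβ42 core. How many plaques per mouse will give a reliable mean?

Comments: The quantity being averaged is one that specimen handling could create. Replication shrinks random error, but a distortion shared by every section survives any amount of counting.

In this line, paraformaldehyde and formic acid yield hazy Aβ38 around Aβ42 cores, perhaps because the plaques are insufficiently fixed. Bouin's or Davidson's fluid yields solid plaques. You risk a very precise width for a zone shaped by processing, so settle fixation before sample size.

1. Immediately after perfusion, fix for one day in Davidson's: 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3.
2. In a few mice, put one hemisphere in paraformaldehyde.
3. Retrieve with 98% formic acid for four minutes, double-label, and compare the halves at identical settings.
4. If a measurable zone remains after Davidson's, use its variation within and between those mice to choose your numbers.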